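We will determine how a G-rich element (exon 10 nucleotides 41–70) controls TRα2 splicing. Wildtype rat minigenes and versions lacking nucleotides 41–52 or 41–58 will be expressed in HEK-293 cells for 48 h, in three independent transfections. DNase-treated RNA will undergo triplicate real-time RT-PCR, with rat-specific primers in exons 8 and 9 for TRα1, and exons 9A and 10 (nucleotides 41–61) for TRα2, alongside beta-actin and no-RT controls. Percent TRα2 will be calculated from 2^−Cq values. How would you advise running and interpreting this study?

Let's draw exon 10 and mark the TRα2 reverse primer at nucleotides 41–61. Now we add the deletions. Removing 41–52 takes away 12 of its 21 binding bases, including those paired with its 3′ end, and removing 41–58 leaves only three. Neither mutant transcript can be primed properly, however well it is spliced. TRα1 will still amplify, so we would calculate almost zero percent TRα2 for both mutants and might conclude that we had removed an essential enhancer. We would see that even if the deletions actually increased splicing, and neither beta-actin nor the no-RT controls would warn us.

We should also consider unequal reverse transcription or amplification of the two isoforms, since 2^−Cq assumes equal yields and perfect doubling. Gains of 1.9 and 2.0 per cycle produce roughly a 3.6-fold bias over 25 cycles. That matters for absolute percentages, but with identical amplicons across constructs it is largely shared and is unlikely to reverse their ranking. Standard curves handle the amplification difference, although they cannot rescue a missing primer site.

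So we should redesign the TRα2 assay before running the study. We can place the reverse primer within exon 10 nucleotides 1–40, or across the 9A–10 junction, giving the same product from all three constructs. We then confirm rat specificity in untransfected HEK-293 cells, measure efficiencies on cloned spliced templates, and check the splice junction by sequencing a product spanning the deletions. With that assay, a lower TRα2-to-TRα1 ratio than wildtype supports an enhancer, and a higher ratio supports a silencer. With the present primers, loss of signal tells us nothing about splicing.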